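A Toxoplasma researcher would assume that a protein tagged for destruction works normally until destruction is triggered. But a kinase carrying both a degradation tag and a fluorescent protein can already support gliding poorly, probably because of the bulk. Removing it then changes nothing, and it looks dispensable, although other assays respond.

I also read about guide RNAs that lead an imaging protein to transcripts in zebrafish. A dye on the end that the protein grips can stop the labelling, probably by upsetting folding or recognition. The same dye on the other end improves labelling.

My reading of both is that a label can alter its carrier, and the kinase shows that a reassuring sign can survive. Now for my own job.

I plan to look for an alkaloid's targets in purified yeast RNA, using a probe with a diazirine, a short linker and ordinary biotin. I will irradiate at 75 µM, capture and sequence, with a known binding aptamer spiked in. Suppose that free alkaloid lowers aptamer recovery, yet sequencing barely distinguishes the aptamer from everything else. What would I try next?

Biotin is my bulky passenger, and competition is my reassuring sign. The difference is that those labels spoil a function, whereas mine may add contacts. In bacterial RNA, preattached desthiobiotin can collect enough bystander transcripts to mask a target that competes normally, probably because the tag or linker binds them weakly. For biotin and yeast I can only suspect this, but I might abandon a useful ligand.

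I'll crosslink with a compact alkyne version and click on desthiobiotin azide afterwards, putting up with losing around half. First I'll compare old and new probes by RT-qPCR of the aptamer and two unrelated transcripts. If I'm right, the new ratio should be higher. Then I'll sequence against a matched diazirine-alkyne without the alkaloid, which should recover almost nothing.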